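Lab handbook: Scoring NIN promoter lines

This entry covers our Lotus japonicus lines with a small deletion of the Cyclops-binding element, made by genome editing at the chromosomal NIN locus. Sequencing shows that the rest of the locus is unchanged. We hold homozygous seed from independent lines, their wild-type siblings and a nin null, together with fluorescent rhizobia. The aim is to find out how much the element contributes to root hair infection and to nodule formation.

Use the ordinary comparison of mutants with siblings. A promoter motif can look more important than it is when tested in a rescue construct whose distant enhancer has been cut down to little more than its core. Such constructs call for a longer fragment, about 5 kb for Lotus NIN. These lines carry the deletion in the chromosome, where the enhancer keeps all its flanking sequence, so there is no fragment length to optimise.

1. Confirm the genotypes. A stray heterozygote could hide a recessive defect.

2. Grow and inoculate edited lines, siblings and the null together, with positions randomised. The siblings define normal behaviour under these conditions, and the null shows what complete loss of function looks like.

3. Count root hair infection threads at the same time after inoculation in every genotype. Record both threads per plant and the fraction of plants with any, because a reduction is a different finding from a complete loss.

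4. At a later, fixed harvest, count all nodules and then those containing fluorescent bacteria. Subtract infected from total nodules to obtain the uninfected number. This keeps a failure of infection from being mistaken for a failure to build the organ.

5. Section representative nodules. Bacteria on the surface can make an uncolonised nodule appear infected.

6. Compare each line with its siblings for each process separately, using the plant as the unit of replication. Nodules on the same plant are not independent observations.

7. Check that the independent lines agree, since an unrelated mutation could affect any single line.

8. Report the differences as the effect of deleting the element at the native locus. If the defect is milder than transgene work suggested, let it stand, because transgenes can overstate a requirement.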